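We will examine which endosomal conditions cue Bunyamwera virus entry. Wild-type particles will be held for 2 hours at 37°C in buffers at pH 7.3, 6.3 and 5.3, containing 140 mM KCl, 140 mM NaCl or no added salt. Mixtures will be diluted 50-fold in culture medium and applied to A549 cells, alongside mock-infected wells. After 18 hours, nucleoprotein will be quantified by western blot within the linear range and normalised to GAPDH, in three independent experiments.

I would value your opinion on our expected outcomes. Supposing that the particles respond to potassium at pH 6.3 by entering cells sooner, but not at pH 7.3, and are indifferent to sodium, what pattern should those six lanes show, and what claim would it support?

Your KCl treatment adds chloride and ionic strength as well as potassium, so either could in principle be the cue. However, 140 mM NaCl supplies the same chloride and essentially the same osmolarity. A chloride effect would raise both salt lanes above the no-salt lane, so a difference between KCl and NaCl belongs to the cation.

If the conclusion proved wrong despite clean mocks and even GAPDH, I would look back at the transfer to cells, where residual buffer might act on the cells themselves. Yet a 50-fold dilution adds only 2.8 mM potassium to medium already containing about 5 mM, far short of the tens of millimolar needed for strong depolarisation. The medium should absorb the diluted acid, and your pH 7.3 KCl sample carries over the same potassium, so this is an unlikely explanation.

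The other step those controls cannot see is the interval between entry and harvest. Nucleoprotein at 18 hours reflects how many particles remained infectious as well as how soon they entered, and a head start could vanish if infection had plateaued. At a modest multiplicity, nucleoprotein should still be accumulating, so I would expect earlier entry to show. This mainly limits how you word the claim.

You should see three similar bands at pH 7.3. At pH 6.3, the KCl band should be clearly stronger, while NaCl and no salt should match each other and, unless mild acidity has its own effect, resemble the pH 7.3 bands. Mock wells should be blank. That pattern supports the claim that potassium and mildly acidic pH together act on the particles to promote infection, in a way that sodium and chloride do not. It is consistent with priming for earlier endosomal entry, although demonstrating speed itself would take a time course. Your supposition makes no prediction for the three pH 5.3 lanes.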